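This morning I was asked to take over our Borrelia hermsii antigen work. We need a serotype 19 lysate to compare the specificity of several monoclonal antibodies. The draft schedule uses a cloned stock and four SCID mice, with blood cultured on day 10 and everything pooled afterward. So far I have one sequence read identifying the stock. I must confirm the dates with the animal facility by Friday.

The date is what needs changing. These mice will not clear the founder, but spontaneous gene conversion will keep adding other serotypes. By day 10 I should expect detectable mixtures in most cultures, and an antibody binding a variant could be scored as binding serotype 19.

I will book the earliest harvest that gives enough material and keep outgrowth short. Day 3 is my first guess, although it is borrowed from immunocompetent mice. The evidence on timing is thin, so I will type serial pilot samples before committing.

I will also save inoculum DNA and compare each culture's vmp expression-locus amplicon with it, both cut and uncut. Additional bands after complete digestion, or double peaks in a trace, will flag a culture even if its top sequence match is serotype 19. Unclear cases go for deep sequencing.

Only cultures pure enough for the antibody comparison will enter the pool, which I will check by immunoblot. If I cannot get both purity and yield, I will propose recombinant Vmp.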